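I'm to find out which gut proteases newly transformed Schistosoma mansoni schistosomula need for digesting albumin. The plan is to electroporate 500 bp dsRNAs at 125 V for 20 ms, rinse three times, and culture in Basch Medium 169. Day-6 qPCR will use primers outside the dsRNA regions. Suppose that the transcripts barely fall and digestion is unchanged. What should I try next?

Leftover template DNA masking the knockdown would be the obvious suspect, but my primers can't amplify it. I'm more interested in the cleanup, which assumes that delivery is finished the moment the active step ends. If a material really enters slowly from its surroundings, clearing away the excess removes the dose, and tuning the active step may achieve very little.

My pulse is that active step, and my rinses remove the supply. Protocols that never wash can't vouch for the pulse, because their worms go on sitting in dsRNA. I could spend weeks on voltages and new constructs, or decide that these proteases are dispensable without ever having silenced them.

At this stage, silencing by long dsRNA can come mostly from the days spent bathing in it, probably because the gut starts taking it in soon after transformation. Washing after a pulse leaves 0–15% knockdown for gut genes and around 50% for tegument genes. Soaking alone takes both past 75%.

My next attempt will therefore use the same constructs at 30 µg/ml, left for six days with about 400 unpulsed worms in 1 ml of Basch with 5% serum. Since not every lab finds this, I'll run pulsed, rinsed worms alongside, each arm with its own irrelevant-dsRNA control. If the rinses are the trouble, only the soaked worms should lose most of the transcript, and I'll interpret digestion in those.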